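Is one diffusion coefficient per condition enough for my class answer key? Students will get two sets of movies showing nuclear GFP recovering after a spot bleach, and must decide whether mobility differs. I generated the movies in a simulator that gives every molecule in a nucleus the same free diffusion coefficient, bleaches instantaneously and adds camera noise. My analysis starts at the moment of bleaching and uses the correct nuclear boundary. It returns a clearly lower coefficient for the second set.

Yes, one coefficient is enough, and you can read the lower value as slower diffusion.

The reason to hesitate with living nuclei is that a small, slowly moving population would be bleached more thoroughly than the rest. It could pull down a one-component estimate even when the fast molecules had not changed speed. Labs have reached different answers on whether free GFP has such a population, so anyone using real cells should model the bleach timing and check for a repeatable misfit.

Your simulator gives every molecule in a nucleus the same coefficient, which rules that population out by construction. Its bleach takes no time, so there is no movement during bleaching to account for either.

Go ahead with your least-squares fit of ∂c/∂t = D∇²c, using the closed nuclear boundary and the initial bleached profile. Check that the residuals look like noise and that the estimates agree with your input values. Put the mean D for each set in the key, with an interval for the difference based on independent simulation runs.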